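When does a difference between two images mean that something new has formed? In young mouse cortex, fluorescent spots marking presynaptic sites can wander within minutes. Comparing daily pictures scores each wanderer as one site lost and another gained. Turnover is overestimated, probably most in the youngest animals, whose spots travel farthest.

Any method that equates a discrepancy with an event will also count the everyday variation of its many uneventful objects. Groups that vary more will seem to have more happening in them.

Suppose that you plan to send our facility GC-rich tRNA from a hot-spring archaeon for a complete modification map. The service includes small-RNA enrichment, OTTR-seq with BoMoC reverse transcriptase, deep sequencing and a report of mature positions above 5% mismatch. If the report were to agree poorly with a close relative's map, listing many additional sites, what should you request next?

Background miscopying gives an unmodified base the look of a modified one, much as movement makes an old spot look new. The most variable groups in this assay are known to be G and C, which often exceed 5% where modification is unlikely. Your organism could thus appear to have many modifications that its relative lacks. Another sequencing run would reproduce them, and the noisier sites would pass even a test tailored to their base.

Ask us for a reanalysis with base-dependent rate cutoffs. We test each position against the 75th percentile for its reference base and require adjusted p < 0.05. High-confidence calls must also exceed 10% at G or C, or 5% at A or U. These are empirical starting values, so we check them against your background and confirm that strong expected signals, such as m¹G37, remain. Significant sites below the cutoffs come to you in a separate moderate-confidence list, since some may be real but partial modifications.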